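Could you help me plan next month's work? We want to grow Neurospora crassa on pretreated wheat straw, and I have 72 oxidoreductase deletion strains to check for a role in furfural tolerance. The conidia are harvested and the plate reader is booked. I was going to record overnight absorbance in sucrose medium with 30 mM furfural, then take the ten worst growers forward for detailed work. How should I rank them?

Put all 72 on agar before choosing any. A deletion can slow hyphal extension on furfural while leaving overnight absorbance normal, so your shortlist could omit real hits. How often this happens is unknown.

Calibrate wild type at 0, 15, 30 and 60 mM in each format. Retain a moderate and a strong dose, since some defects show at only one.

Spot equal inocula on treated and untreated agar in three independent replicates alongside wild type. Measure radii for several days, as 60 mM can stall growth for nearly two. Note the delay, then fit the subsequent extension rate. Divide each mutant's treated/untreated rate ratio by wild type's. Values below one indicate sensitivity.

Run your microplates in parallel, reading every 15 minutes for 20 hours, and score added lag and endpoint inhibition separately.

Advance every strain that is reproducibly worse than wild-type scatter on any measure. Count germinated conidia at four and six hours, complement in the format showing the defect, and retest on your straw substrate, because carbon source changes tolerance.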